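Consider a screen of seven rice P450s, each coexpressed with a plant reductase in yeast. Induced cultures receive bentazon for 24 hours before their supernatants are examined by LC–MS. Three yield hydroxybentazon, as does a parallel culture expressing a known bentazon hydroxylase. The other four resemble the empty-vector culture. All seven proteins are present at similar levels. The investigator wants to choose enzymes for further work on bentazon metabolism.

A product peak requires both a capable enzyme and an assay format that reveals its activity on that particular substrate. The second condition sometimes fails. Intact yeast can give no detectable nicosulfuron product even when their microsomes are active, so work on that herbicide begins with microsomes and NADPH. With pinoxaden and clodinafop, microsomes can be the format that fails, and an unvalidated negative calls for a day of whole-cell feeding.

In this screen, however, a known hydroxylase converted bentazon under the very conditions used for the candidates. The format has therefore been validated for the substrate in question, and the ordinary reading applies.

The investigator should verify the product by accurate mass and fragmentation, take the three producers forward, and report the remaining four as showing no detectable bentazon hydroxylation under these conditions. Repeating the screen in microsomes is unnecessary for this choice. The culture peaks demonstrate turnover, but they should not be presented as specific activities, which require separate rate measurements.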